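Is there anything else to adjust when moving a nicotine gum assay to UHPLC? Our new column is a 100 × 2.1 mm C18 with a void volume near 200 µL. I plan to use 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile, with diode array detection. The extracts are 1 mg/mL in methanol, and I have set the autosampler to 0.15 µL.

Change the salt and the diluent first. Your injection is about 0.075% of the void volume, which sounds negligible. However, it is proportionally about the same as 1 µL on a 150 × 4.6 mm column, where methanolic nicotine can produce irregular, irreproducible peaks at 5 mM. Familiar volume allowances are too generous when a dilute chaotropic anion does the retaining.

Put 20 mM hexafluorophosphate in the aqueous portion and, where feasible, get the gum extracts into mobile phase. Nicotine will elute later, which you can offset with a warmer column or slightly more acetonitrile.

Injecting less is the fallback. The 0.5 µL suggested for the larger column scales as 0.5 × 200/1500, or about 0.07 µL, which your autosampler may not deliver precisely.

That scaling is an extrapolation from limited evidence. Run your most concentrated extract about six times under the final conditions and stack the traces, since matching areas can hide shifting shoulders. If a second peak appears, compare its UV spectrum with nicotine's before labeling it an impurity.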